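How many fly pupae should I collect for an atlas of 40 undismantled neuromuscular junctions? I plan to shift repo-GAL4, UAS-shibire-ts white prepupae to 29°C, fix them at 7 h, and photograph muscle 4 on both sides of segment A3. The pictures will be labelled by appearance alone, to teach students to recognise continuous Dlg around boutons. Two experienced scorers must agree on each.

Subjective labelling is the obvious concern, but requiring two scorers to agree covers that.

You are relying on an engineered stock, and these can have phenotypes before any treatment. Mice with human antibody receptors, for instance, can carry fewer tuberculosis bacteria early in infection even when untreated, and nobody knows why. Likewise, repo-GAL4 without shibire can arrest half or more of junctions under your conditions.

That misleads people when they attribute the arrest to blocking glia. Your labels attribute it to nothing, and a junction with continuous Dlg illustrates continuous Dlg whichever transgene is responsible.

So go ahead with the one cross. Expect nearly all junctions to qualify, which makes 20 pupae the minimum. Collect about 30 to allow for torn preparations and disputed pictures.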